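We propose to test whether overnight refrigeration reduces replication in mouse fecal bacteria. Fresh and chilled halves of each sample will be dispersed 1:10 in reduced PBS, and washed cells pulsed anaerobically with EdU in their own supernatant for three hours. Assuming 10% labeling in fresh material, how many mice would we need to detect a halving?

Review. The calculation assumes that a diluted medium can sustain synthesis. Undersupplied cells perform below their ability, leaving little signal to compare. Stretched muscle, for instance, detectably boosts protein synthesis in complete medium but not in simple buffer, possibly for nutritional reasons. Here both halves would sit at background, and refrigeration could seem harmless however many mice you used.

Diluted supernatant alone gives essentially no EdU labeling, probably because it cannot support replication, so drop the 10% assumption. Mix it 1:1 with reduced BHI, which labels similarly to pure broth. Pilot a few split samples with no-EdU controls, and calculate numbers from the variation in paired differences. Rename the endpoint replication potential after storage.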